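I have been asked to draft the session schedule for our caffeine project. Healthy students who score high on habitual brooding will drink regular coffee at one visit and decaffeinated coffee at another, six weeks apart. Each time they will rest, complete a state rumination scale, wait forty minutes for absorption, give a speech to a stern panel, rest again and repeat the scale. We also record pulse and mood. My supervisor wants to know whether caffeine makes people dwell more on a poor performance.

My worry is the second speech. Reliable increases over an early baseline could drop from around four in ten of these students to almost none, even with pulse and mood still reacting. I will propose parallel groups with one speech each.

If we keep both visits, I need another rating immediately before the speech. Scores may sink during the absorption wait and hide a later rise. Perhaps a third could finish reliably below baseline without the speech having relieved anything. The early rating stays, since it follows rest as the final one does.

For each visit and each baseline, I will compute (post − pre) / (SD × √(2 × (1 − r))), using baseline SD and scale reliability r, with the denominator fixed across visits. I will count values above 1.96, below −1.96 and in between. If second-visit increases sit near the chance rate of 2.5% and the mean does not rise against either baseline, that visit says little about induced rumination.

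The evidence comes from one laboratory, so I should pilot both visits.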